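A hasty reader sees a membrane protein resist cold detergent in both normal and mutant cells, and declares its association with lipid rafts intact. Yet even a weak association survives the cold. At an intermediate temperature, around 20°C, the weak association gives way while the normal one holds.

Bloodstream trypanosomes invite a similar error. They carry so much spare mitochondrial ATPase that they grow normally after losing most of it. Restricting the enzyme's fuel supply exposes the loss, possibly because the few remaining complexes cannot cope. In both cases, comfortable conditions ask too little to reveal the damage.

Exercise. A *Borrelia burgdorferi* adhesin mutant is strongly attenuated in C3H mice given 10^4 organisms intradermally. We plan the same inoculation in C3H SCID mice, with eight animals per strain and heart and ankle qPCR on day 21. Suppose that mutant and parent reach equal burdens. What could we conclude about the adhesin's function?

Solution. Only one level of challenge is tested, and in the most accommodating host. The ample inoculum in a SCID mouse is our cold extraction, and the final burden is our trypanosome growth curve. A poor colonizer can catch up here, probably because burdens plateau, so calling the adhesin an immune evasion factor could greatly overstate the role of immunity.

We could say only that no difference was detected at 10^4. An adhesin mutant that ties at this dose can lag thirtyfold or more at 10^3, although the useful dose may differ between mutants. Run both doses in SCID mice, checking that the parent infects reliably. Confirm any separation in fresh groups of about ten, with a complemented strain. To measure how much immunity contributes, give normal mice the same doses and compare the parent–mutant gap in log burden between hosts at each.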